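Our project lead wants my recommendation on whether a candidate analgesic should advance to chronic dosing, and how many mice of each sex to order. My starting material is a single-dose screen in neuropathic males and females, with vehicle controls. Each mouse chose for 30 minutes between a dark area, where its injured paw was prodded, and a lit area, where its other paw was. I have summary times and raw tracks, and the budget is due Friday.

A rushed recommendation could drop a useful compound or fund it for males alone. If female controls never learned avoidance, the pooled effect would be about halved. At the same variance, that would also roughly quadruple my calculated sample size. Similar summary times would not rule this out.

Before budgeting, I will plot percent time in light in five-minute bins and compute last minus first for every mouse. Within each sex, vehicle animals must prefer the dark overall and drift toward the light. I will examine their mean shift, its confidence interval and how consistently individuals rise. Female failure is only thinly documented, so I cannot assume it either way.

For each passing sex, the drug-versus-vehicle difference in shifts, its uncertainty and the variability between mice will inform my recommendation, alongside crossings and any withdrawal thresholds. I will use a pooled estimate only if both pass and look alike.

A failing sex goes into my memo as inconclusive, with its data. I will budget a protocol pilot for it before committing to efficacy numbers.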